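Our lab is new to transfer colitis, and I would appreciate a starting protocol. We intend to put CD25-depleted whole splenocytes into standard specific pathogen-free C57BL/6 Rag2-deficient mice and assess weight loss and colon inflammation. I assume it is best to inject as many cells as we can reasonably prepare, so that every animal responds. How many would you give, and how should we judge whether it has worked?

Use 20 million per mouse, even if you have cells to spare. That number gives severe colitis, but 40 million of the very same cells prevent it.

Your preparation will contain B cells, plus some regulatory T cells that express Foxp3 without CD25. When both accompany a large pool of conventional CD4 cells, around 6 million, the mice are protected. Take away any of the three and disease returns. Newly converted regulatory cells may explain this, or T cell competition together with B cell restraint may, but your protocol would be identical either way.

1. Prepare donor splenocytes, deplete the CD25+ fraction, and confirm its removal by flow cytometry.
2. Count the live cells and multiply by the CD4+CD25− fraction. Expect about 3 million of these in each dose of 20 million.
3. Inject intravenously and record baseline weights.
4. Put humane endpoints in place from the outset and check the animals often. Without intervention, most die in four to five weeks.
5. Take colons on day 28, or when an endpoint is reached, and have them read blind. Judge success on histology, because even badly inflamed mice can put on weight.

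Before any increase with B cells still in the mixture, split one batch between matched groups given 20 million or the larger number, and assess them as above. This tells you whether the response reverses, though not why. If the larger number causes clear colitis that is equally severe or worse, you can use it. If disease is milder, go back down or remove B cells. If both groups stay well, examine your depletion and the colony's microbiota, and try fewer cells. Don't skip this for a dose such as 30 million, since the exact threshold isn't known.

When an experiment needs extra T cells, give either 6 million enriched CD4+CD25− cells or 20 million splenocytes counted after removing CD25+ and B220+ cells. For your first cohort, stay with CD25 depletion and 20 million.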